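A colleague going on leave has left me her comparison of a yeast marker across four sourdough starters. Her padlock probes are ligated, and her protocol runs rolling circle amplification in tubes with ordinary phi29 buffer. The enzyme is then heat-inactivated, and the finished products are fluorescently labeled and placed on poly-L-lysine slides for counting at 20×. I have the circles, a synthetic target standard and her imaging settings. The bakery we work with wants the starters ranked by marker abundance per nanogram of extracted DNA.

The main thing is to run her protocol as written, with a dilution series of the standard beside the samples, so that every count is read against the same calibration.

I did consider whether the mix needs PEG. When circles are amplified while tethered to streptavidin-coated glass, plain buffer lets the products spread into faint shapes with several peaks, and 15% PEG 4000 brings the count to about one spot per captured circle. But these products grow in a tube and meet glass only after synthesis has ended. They have no slide to spread over as they grow. The evidence on PEG in solution is only preliminary, but it points to no benefit, so the ordinary buffer stays.

1. I will ligate the standard dilutions under her conditions, along with a no-target blank and a no-ligase control.
2. Each 50 µl reaction will contain 5 µl of 10× phi29 buffer, 1.25 µl of 10 mM dNTPs and 1 µl of 10 U/µl polymerase, with primed circles and water making up the remaining 42.75 µl. I will prepare replicate tubes from one master mix.
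3. All tubes will incubate for her specified time and temperature, followed by ten minutes at 65 °C to stop the enzyme.
4. I will hybridize the fluorescent probe, apply equal volumes to the slides and allow the same settling time for each.
5. I will image at least three fields per sample at fixed positions, keeping exposure and threshold constant and looking over the outlines that the software draws.
6. After subtracting the blank, I will confirm that the standards give a log-log slope close to one. Any sample crowded enough for spots to touch gets diluted and repeated.

Finally, I will read each sample off the curve, correct for dilution and divide by its DNA input. The bakery will get the ranking together with the spread among replicates.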